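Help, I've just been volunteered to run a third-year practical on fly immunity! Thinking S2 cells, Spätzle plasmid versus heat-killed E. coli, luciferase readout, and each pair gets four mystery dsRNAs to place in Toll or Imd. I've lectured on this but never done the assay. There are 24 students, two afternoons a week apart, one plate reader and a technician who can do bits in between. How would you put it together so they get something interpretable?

Have students transfect in week one and read frozen lysates in week two. Give each pair a 96-well plate with two arms: Drosomycin luciferase with constitutively expressed active Spätzle (C106), and Attacin luciferase with E. coli. Each arm gets triplicates of the four unknowns, GFP, MyD88 and Imd dsRNAs, plus unstimulated GFP, making 48 wells. Tube, Pelle, PGRP-LC and Dredd make good unknowns. Avoid Relish and Dif: in S2 cells, Relish knockdown can lower both reporters and Dif knockdown neither. This may not hold in every stock, so pilot them if you want them as a discussion puzzle.

Per well, start with 50,000 cells, 100 ng total DNA including actin-driven Renilla, and 50 ng dsRNA. Supply DNA premixes, with empty vector replacing Spätzle where needed.

The technician adds 1 µM 20-hydroxyecdysone to the Imd arm on day two to boost responsiveness, then heat-killed bacteria on day three. On day four, they lyse in 30 µl passive lysis buffer and freeze at −80°C.

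In week two, students run dual luciferase assays in white plates and express firefly/Renilla as a percentage of stimulated GFP. Book 15 minutes per pair, with one-second reads, and budget reagent for 700 wells plus a pilot.

Have the technician rehearse everything a month ahead, including freezing, aiming for tenfold induction and 70% inhibition by the matching control. Keep those lysates for pairs whose transfections fail. If hood space is tight, let the technician transfect using the students' mixes.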